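Slow firing in a G42-labelled neuron is easily misread as a bad recording, because this mouse reporter marks fast-firing cells in neocortex. In piriform cortex, though, it labels a different population, which is slower by nature.

Similarly, the lung capillary label Aplnr-CreER also marks some cells lining arteries and veins. Sorting everything labelled gives a mixture whose gene activity is all ascribed to capillaries. Both labels reach beyond the cells that made their reputation.

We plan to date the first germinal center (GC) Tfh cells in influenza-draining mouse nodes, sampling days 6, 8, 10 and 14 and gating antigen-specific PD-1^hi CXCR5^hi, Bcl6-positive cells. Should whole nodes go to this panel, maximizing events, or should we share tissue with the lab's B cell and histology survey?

This gate also risks selecting strangers, here across time. Before GCs form, it can hold cells with only the Bcl6 level of intermediate PD-1+ CXCR5+ cells, so onset would be dated too early however many events we collected. Share the tissue, because identification needs both GCs and much higher Bcl6. Published experience is mixed, so confirm the pattern locally.

1. Count GC B cells and image GL7+ IgD-negative areas at each harvest.
2. With fixed gates, measure Bcl6 mean fluorescence intensity in naive, intermediate and high cells. Percent positive conceals the stages.
3. Date onset to the first harvest with GCs and high-gate Bcl6 clearly above intermediate.
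4. Check that GC-Tfh frequency then tracks GC B cells.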